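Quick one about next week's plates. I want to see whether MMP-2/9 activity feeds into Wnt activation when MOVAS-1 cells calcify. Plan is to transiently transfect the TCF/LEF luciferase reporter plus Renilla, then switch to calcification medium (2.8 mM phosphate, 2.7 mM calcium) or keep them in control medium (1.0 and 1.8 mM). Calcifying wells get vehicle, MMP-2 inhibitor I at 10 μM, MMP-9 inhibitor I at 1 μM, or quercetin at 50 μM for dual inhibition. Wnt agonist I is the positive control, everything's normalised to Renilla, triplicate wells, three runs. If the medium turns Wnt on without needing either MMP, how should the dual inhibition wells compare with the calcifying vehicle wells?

The reporter responds to β-catenin/TCF transcription and to the activity of luciferase itself, so anything that suppresses either will look like a requirement for MMPs.

Quercetin is the difficulty. It is an established inhibitor of β-catenin/TCF signalling at tens of micromolar, so 50 μM lies within the range expected to lower the reporter with no MMP involvement. It can also inhibit firefly luciferase, although washing before lysis should make that the smaller effect. Renilla cannot correct for pathway-specific suppression, and Wnt agonist I alone shows only that the reporter works. The two selective inhibitors give less reason to expect such an effect.

Even if neither MMP is needed, the quercetin wells should therefore read below the calcifying vehicle wells, possibly at or below control medium, while the single-inhibitor wells stay near vehicle. That pattern would falsely suggest that MMP-2 and MMP-9 compensate for each other. For dual inhibition, combine the two selective inhibitors or knock down both genes, and confirm that gelatinase activity falls. Those wells should match vehicle if the MMPs are dispensable. Testing each treatment against Wnt agonist I in control medium would expose direct suppression.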